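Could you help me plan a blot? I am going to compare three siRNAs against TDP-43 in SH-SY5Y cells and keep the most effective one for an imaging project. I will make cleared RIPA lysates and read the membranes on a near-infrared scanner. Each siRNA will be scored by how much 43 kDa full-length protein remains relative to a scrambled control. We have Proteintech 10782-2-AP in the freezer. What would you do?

A TDP-43 blot can show the full-length protein clearly while missing the scarce 35 kDa fragment. That matters when the fragment is the readout. In lysates like yours, Abcam ab57105 picks it up faintly, whereas 10782-2-AP does not do so reliably. The evidence is limited and results vary between labs, so anyone measuring the fragment should compare both on their own samples with a knockdown control.

Your score, however, uses only the 43 kDa band, and both antibodies detect that. A second antibody would add nothing you need for choosing an siRNA.

Run the scrambled control and the three siRNA samples together, and probe for TDP-43 and a loading control. Measure the bands from unsaturated raw data and subtract local background. Divide full-length signal by the loading control in each lane, then divide by the scrambled control's ratio to get the fraction remaining. Describe the result as full-length protein.

Go ahead with your 10782-2-AP, and keep the siRNA that leaves the least.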